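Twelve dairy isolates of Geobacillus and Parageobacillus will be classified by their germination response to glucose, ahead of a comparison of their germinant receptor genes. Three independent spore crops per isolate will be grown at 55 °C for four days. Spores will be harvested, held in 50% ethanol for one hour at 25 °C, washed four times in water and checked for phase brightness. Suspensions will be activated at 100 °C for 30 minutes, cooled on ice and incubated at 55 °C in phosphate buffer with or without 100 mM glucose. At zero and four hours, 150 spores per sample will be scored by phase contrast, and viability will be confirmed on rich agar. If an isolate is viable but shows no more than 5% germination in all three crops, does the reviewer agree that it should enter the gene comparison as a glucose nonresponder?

Five percent of 150 spores is seven or eight, so counting error could move a borderline isolate across the cutoff, but it would hardly conceal a strong response in three independent crops. Four hours at 55 °C with 100 mM glucose is a generous test, and the buffer control and initial count account for spontaneous darkening. Without a nitrogen source, I also doubt that outgrowth would distort the counts much.

I am less sure about the spores that stay bright. Were they capable of responding when the glucose arrived? All have passed through ethanol and then half an hour at 100 °C. Thermophilic spores generally survive such treatment, but the heat needed for activation varies among strains, and survival does not guarantee undamaged germination proteins. An insufficiently activated, injured or dead spore can look just as bright as a healthy one that ignores glucose.

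Growth on rich agar does not settle this. If only one spore in a hundred remained competent, plating a million would give abundant growth, while my microscope sample would contain just one or two such spores. Rich agar also offers other germinants and more time, so it could recover spores whose glucose response had been impaired. The colonies need not represent the spores I scored, and three identically treated crops would reproduce the same artefact.

Such an isolate would enter the comparison as a nonresponder despite having functional receptor genes. Among only twelve isolates, one or two of these could erase a real association or make a difference in treatment tolerance look like receptor specificity.

I cannot say that this will happen, but I would not yet accept the label. For apparent negatives, I would repeat the glucose test on water-washed spores spared the ethanol, with and without heating, and score a rich-medium control by phase contrast alongside. I would enter an isolate as a nonresponder if glucose fails throughout while most of its spores darken in rich medium.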